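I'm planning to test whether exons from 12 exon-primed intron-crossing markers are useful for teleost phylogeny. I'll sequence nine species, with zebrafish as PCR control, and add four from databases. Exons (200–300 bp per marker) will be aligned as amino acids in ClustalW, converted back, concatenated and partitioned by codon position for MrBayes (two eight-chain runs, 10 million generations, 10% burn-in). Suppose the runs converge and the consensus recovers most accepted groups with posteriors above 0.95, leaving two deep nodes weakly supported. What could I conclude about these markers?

Let's put the data on the board first. We have roughly 2,400 to 3,600 coding bases for thirteen or so species, and we are checking the resulting tree against accepted relationships. Noise would be very unlikely to recover most of those groups.

One difference is that the accepted groups rest on other characters and often other methods. Could our agreement be peculiar to Bayesian inference? Maximum likelihood with the same partitions uses the same likelihood, and with thousands of sites the data should outweigh the priors at well-supported nodes. To change our conclusion, another method would have to overturn several groups that also have independent support. It is much likelier to give somewhat lower bootstrap values and shuffle the two nodes that are already weak.

We should also ask whether our sequences differ in ways besides species ancestry. Teleost genome duplication can leave paralogues, and lineages differ in third-position base composition. Neither error cancels between two converged runs, since both use the same alignment, and the zebrafish control only shows that the PCR works. But if either dominated, we would expect well-supported groups that contradict accepted relationships, and that isn't the result described. An odd locus could still hide in the concatenation, so our claim belongs to the set rather than to each marker. Short internal branches, limited sequence and saturated third positions readily explain two weak deep nodes.

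We can therefore conclude that these exons, taken together, carry useful phylogenetic signal for teleosts at the depths spanned by the recovered groups. Another tree-building method should give substantially the same supported relationships. We would report the two deep nodes as unresolved, probably needing more loci or taxa, without treating them as evidence against either the markers or the accepted tree.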